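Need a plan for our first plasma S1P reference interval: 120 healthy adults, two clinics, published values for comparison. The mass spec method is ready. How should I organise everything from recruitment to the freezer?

Build everything around one protocol for both clinics, because blood cells release S1P and handling can outweigh biology. Follow CLSI EP28 and recruit about 140 people so that 120 remain after exclusions, balancing age and sex across sites. Separate intervals by sex would need 120 each.

With ethics approval and consent in place, exclude pregnancy, recent infection, significant chronic disease and use of S1P modulators, lipid-lowering or antiplatelet drugs. Record BMI, smoking, blood count, lipids and albumin.

Draw between 8 and 10 am after an overnight fast and 15 minutes seated, using a 21-gauge needle, a brief tourniquet and a discard tube. I'd use K2EDTA, as it is widely reported. CTAD suppresses platelet activation better but dilutes the plasma and complicates comparison.

Chill the tubes and spin within 30 minutes at 2,000 g for 10 minutes at 4 °C. Transfer the plasma, staying well above the buffy coat, and respin at 2,500 g for 15 minutes. Freeze four 200 µL aliquots in polypropylene at −80 °C within two hours, logging times and haemolysis. Transport them on dry ice.

Pilot five donors per clinic, checking that residual platelets are below 10,000/µL, since clearance varies between labs, and prepare a pooled QC. Later, randomise sites across batches and check their agreement before reporting the central 95% with 90% confidence limits.

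Compare only with studies using similar processing and platelet removal. Long, hard first spins can raise S1P slightly in citrate plasma, though this may not hold in every lab or in EDTA. If your comparison values used one, try both spins on split pilot samples.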